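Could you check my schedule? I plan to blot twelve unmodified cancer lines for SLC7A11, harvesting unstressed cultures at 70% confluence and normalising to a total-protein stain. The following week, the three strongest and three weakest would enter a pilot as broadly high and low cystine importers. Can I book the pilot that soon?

Uneven loading is the usual worry, but your total-protein stain covers that.

You are also letting abundance stand for activity. That can fail when a protein is forced up while a partner it shares with others stays fixed. Introduced SLC7A11 tends to deliver less uptake than its band suggests, probably because it must compete for SLC3A2 to reach the surface. An engineered line therefore has to be matched to natural ones by uptake, and will usually need a stronger band.

Your twelve lines, however, are all unmodified. None carries added SLC7A11, and among such cancer lines abundance does broadly track uptake. Choosing the extremes asks no more of the blot than it can give. Run it, take your top and bottom three, and book the pilot for the following week.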